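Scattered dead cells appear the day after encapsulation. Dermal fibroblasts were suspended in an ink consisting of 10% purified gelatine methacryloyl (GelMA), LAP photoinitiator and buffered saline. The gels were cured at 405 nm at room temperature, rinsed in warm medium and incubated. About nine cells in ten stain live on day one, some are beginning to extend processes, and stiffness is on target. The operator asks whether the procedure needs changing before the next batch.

Blaming these deaths on leftover comonomer would mean altering a sound protocol for a cause that is absent.

That problem arises in inks containing a small toxic monomer such as dimethylacrylamide. A brief cure can leave most of it unreacted, and warmth makes it much more damaging. Those inks call for curing and washing at about 4 °C, with warming postponed until the monomer is out.

This ink contains only GelMA, LAP and saline, so there is no such comonomer to remove. Chilling may offer no protection, and at this GelMA concentration it is likely to stiffen the gels. It would require a fixed chilling time and new mechanical measurements.

Continue as usual:

1. Mix freshly harvested cells into the ink and cure at room temperature with the established exposure.
2. Rinse in warm medium and culture at 37 °C.
3. Stain on days 0, 1 and 7, and follow spreading.

A few dead cells are ordinary after harvesting and encapsulation. Investigate light dose and cell handling if survival keeps falling.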